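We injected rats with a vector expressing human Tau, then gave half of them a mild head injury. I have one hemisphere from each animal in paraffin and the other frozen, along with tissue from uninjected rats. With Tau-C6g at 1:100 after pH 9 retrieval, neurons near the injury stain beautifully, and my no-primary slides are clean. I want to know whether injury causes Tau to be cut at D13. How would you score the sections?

I would answer this with the frozen hemispheres. Under your staining conditions, Tau-C6g labels even wild-type mouse brain, which lacks its epitope. The target is unknown and rats may share it, so your slides cannot establish cleavage. Omitting the primary says nothing about what the primary binds. A denaturing western blot lets you check the signal against a known cleavage product.

1. Homogenize injured, uninjured and uninjected brain in RIPA with protease and phosphatase inhibitors. Add wild-type or Tau-knockout mouse brain as a known epitope-free sample.
2. Prepare the essential standard by incubating about 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C for one and four hours. Save some undigested Tau.
3. Heat lysate containing human Tau at 95°C for five minutes and spin out the endogenous caspases. Acetone-precipitate the supernatant, resuspend in caspase buffer and digest 100 µg likewise. This tests whether the antibody sees cut Tau from brain.
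4. Separate the controls and about 20 µg of each lysate by SDS-PAGE. Probe overnight at 4°C with Tau-C6g, diluted to recognize digested but not intact recombinant Tau. Use a light-chain-specific secondary to avoid heavy-chain bands.
5. Probe parallel membranes for total Tau and with Tau12, which spans the cut. Digests that lose Tau12 signal but retain total Tau support N-terminal cleavage.

A rat is positive if it has a Tau-sized band that epitope-free brain and undigested Tau lack. Check that uninjected rats lack it too, then compare injured with uninjured animals.

No band means no conclusion, especially if your digested brain control is blank. Tau-C6g can miss cleaved brain-derived Tau, and its ability to detect cleavage in vivo is unproven. The evidence is thin and does not come from rats, so stain your uninjected animals to check for the unwanted labelling yourself.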